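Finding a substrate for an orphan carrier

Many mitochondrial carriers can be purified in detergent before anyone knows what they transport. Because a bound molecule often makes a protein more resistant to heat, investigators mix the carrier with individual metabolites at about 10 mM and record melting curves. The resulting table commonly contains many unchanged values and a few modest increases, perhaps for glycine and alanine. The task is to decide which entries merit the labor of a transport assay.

Test every hit on other members of the family whose substrates are known and unrelated to it. This comparison matters because some solutes stabilize carriers regardless of what they transport. Glycine and alanine can do so by approximately 0.5–1°C at only 10 mM, which may be half the shift caused by a true substrate.

Comparison with buffer alone cannot distinguish these cases. Precise replication establishes only that the melting temperature changed. Two related compounds may act in the same nonspecific way, and they may outrank everything else when the substrate is missing from the collection.

Begin by expressing each screening result as ΔTm = Tm(with compound) − Tm(without compound), with uncertainty estimated from separate purifications. Next, assemble a reference panel, for example the phosphate, ADP/ATP, dicarboxylate and oxoglutarate carriers. Measure each hit on the target and panel at both 10 and 50 mM, keeping buffer, detergent and lipid as alike as the proteins permit. Always subtract the baseline of the protein being measured.

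Then read across the proteins at each concentration. Give priority to a compound that stabilizes the target and leaves the panel unchanged within error. Regard one that stabilizes them alike as probably nonspecific. Neither a universal threshold nor a rising dose response replaces this comparison.

Finally, assay the remaining candidates in liposomes, because a molecule can bind without being carried. Genetic or metabolomic evidence can provide support when the protein does not tolerate reconstitution.

If no panel is available, describe small glycine and alanine shifts as compatible with nonspecific stabilization. When they are the only hits, the screen has yielded no convincing candidate and should be expanded.

These expectations rest on a limited set of mitochondrial carriers, and the mechanism remains unresolved. Measure the background afresh in other detergents or families. Genuine glycine or alanine transporters also exist, so pursue shifts that greatly exceed the panel's, and give direct transport measurements the final word.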